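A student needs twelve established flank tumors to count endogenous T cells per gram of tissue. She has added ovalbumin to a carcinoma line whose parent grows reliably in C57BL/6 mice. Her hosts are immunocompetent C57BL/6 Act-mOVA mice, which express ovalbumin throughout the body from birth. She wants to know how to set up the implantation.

Implant the usual dose with immunity intact. Take reflects growth minus early killing, and an added antigen increases killing when the host sees it as foreign. These hosts tolerate ovalbumin as self, so take should resemble the parent's.

In hosts that reject such grafts, one 200 µg intraperitoneal anti-CD8 dose at inoculation can secure take, with abundant CD8 cells bearing exhaustion markers about three weeks later. Therapy studies then require undepleted treated controls and CD103 staining, because early blockade can prevent cures by radiation plus anti-CTLA4, though a week-three start is untested. Her mice need no depletion.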